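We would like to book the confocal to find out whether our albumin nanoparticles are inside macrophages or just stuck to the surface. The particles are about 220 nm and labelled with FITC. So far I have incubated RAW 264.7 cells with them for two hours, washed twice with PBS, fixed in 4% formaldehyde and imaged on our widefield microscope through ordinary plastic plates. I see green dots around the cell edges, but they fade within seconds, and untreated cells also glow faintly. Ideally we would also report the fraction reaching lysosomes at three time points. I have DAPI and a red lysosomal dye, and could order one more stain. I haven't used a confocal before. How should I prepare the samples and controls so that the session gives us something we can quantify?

Use glass-bottom dishes (#1.5), and make your extra stain a far-red wheat germ agglutinin (WGA) to outline the cell surface. FITC bleaches quickly and dims in acidic lysosomes, so image fixed cells in antifade, which helps with both.

Seed overnight to about 50% confluence. Give particles for 30 minutes, wash three times, then chase for 0.5, 2 and 4 hours. Add the lysosomal dye for the final 30 minutes, checking beforehand that it survives fixation. Stain with WGA at 5 µg/mL for 10 minutes on ice, wash, and fix in methanol-free 4% formaldehyde for 15 minutes. Quench with 100 mM glycine, add DAPI and a non-setting antifade, and image that day. Don't permeabilise.

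Bring unstained cells, single-colour controls, stained cells without particles, and cells given particles at 4 °C to show surface binding. Faint macrophage autofluorescence is normal, and the particle-free sample sets your threshold.

Book about three hours with assistance. Use a 60x or 63x oil objective, sequential channels, a one Airy unit pinhole and 0.3 µm z-steps. Focus using WGA to spare the FITC, and keep settings constant and unsaturated.

Aim for 30 to 50 cells per condition in each of three experiments. Report the fraction of green intensity inside the outline, then the fraction of that within lysosomes, since clustered particles can't be counted individually.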